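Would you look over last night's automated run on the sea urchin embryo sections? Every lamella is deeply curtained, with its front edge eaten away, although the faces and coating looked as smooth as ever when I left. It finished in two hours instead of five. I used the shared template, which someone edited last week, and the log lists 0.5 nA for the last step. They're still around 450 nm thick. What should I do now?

My best bet is that the template edit removed or disabled the fine milling and polishing steps. A current of 0.5 nA belongs to rough milling, and finishing there would explain the short run, curtains, eroded fronts and remaining thickness. At 450 nm, some may be recoverable.

First compare the log with one from a good run. If steps are missing, restore them. If polishing ran but at 0.5 nA, someone may have selected 500 pA instead of 50 pA, which also shortens a dose-based step. Check the pattern offsets and target thickness too. Thin platinum or poor beam focus could contribute, but neither explains the lost three hours, so pursue those only if the corrected recipe still curtains.

Keep the grid cold and inspect each lamella with brief SEM images at 2 to 3 kV and an ion image at about 10 pA. Start with those that retain a continuous platinum edge. Where it has gone, apply another short GIS coat with the fronts exposed to the gas flow, since polishing an unprotected edge deepens the damage.

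Polish one manually at 50 pA to about 300 nm, then at 10 to 30 pA towards 200 nm, taking material from both faces. About half a degree of overtilt helps thin the back. Stop if the platinum disappears or holes open, and accept 250 to 300 nm where the grooves are deep. Areas between curtains may still give useful tomograms. If nothing survives, mill fresh windows wherever the sections have enough thick material left.

Before another overnight run, save your own copy of the template, stepping through roughly 1 nA, 300 pA, 100 pA and 30 to 50 pA, and watch it finish one site. Tell the other users today so that nobody else loses a grid.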